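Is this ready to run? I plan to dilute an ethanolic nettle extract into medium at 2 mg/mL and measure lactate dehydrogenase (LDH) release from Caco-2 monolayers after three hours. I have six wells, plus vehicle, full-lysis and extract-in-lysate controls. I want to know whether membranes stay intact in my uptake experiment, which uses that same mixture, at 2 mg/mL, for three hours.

Best answer. A single high dose of a poorly soluble material usually makes me pause, because responses can weaken as concentration rises. Certain flavonols, for example, inhibit staphylococci only within a window, above which growth returns. Ethanolic extracts can likewise look gentle at a high dose, probably through precipitation, while causing leakage at lower ones.

For that to mislead you, though, you would have to carry the result to a dose you hadn't tested. Your test and your experiment use the same mixture for the same time. Whatever precipitates in one will precipitate in the other.

So run it as written. Calculate release as 100 × (treated − vehicle) / (lysis − vehicle). If it is under 10% and your lysate control shows no suppression, proceed, and report tolerance for that dose and exposure.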